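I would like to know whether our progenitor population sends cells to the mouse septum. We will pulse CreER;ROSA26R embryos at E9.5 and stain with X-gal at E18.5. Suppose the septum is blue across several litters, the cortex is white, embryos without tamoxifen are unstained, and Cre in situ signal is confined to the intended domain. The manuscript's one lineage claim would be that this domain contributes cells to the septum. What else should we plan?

Most people would photograph the blue septum beside the controls and report the contribution, and that is correct here.

Extra work becomes necessary when an argument depends on an unstained region. Such a region can still hold descendants, and the first suspect is late or inefficient recombination. Limited evidence also suggests ROSA26R misses some neurons. Labs get different results on that, so anyone claiming an absence should check Cre and then compare with a neuronal reporter such as Tau under their own conditions.

Your only claim rests on cells that do stain, and missing other cells could not undo it. What could undo it is recombination at the wrong time or place. The unstained embryos without tamoxifen would exclude leak, and the in situ pattern would exclude ectopic Cre. The white cortex plays no part in your argument.

Go ahead with ROSA26R alone. Show matched septal sections with both controls, and if they look as you describe, conclude that the domain marked at E9.5 contributes cells to the septum.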